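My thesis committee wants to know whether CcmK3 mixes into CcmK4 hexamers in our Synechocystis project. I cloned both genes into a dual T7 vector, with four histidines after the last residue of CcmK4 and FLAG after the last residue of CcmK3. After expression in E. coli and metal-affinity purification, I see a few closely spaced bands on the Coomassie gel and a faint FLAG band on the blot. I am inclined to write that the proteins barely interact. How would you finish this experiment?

The His tag sits on the C-terminus of CcmK4, and that matters for this pair. CcmK4 tagged there gives multiple bands, suggesting proteolysis, and its recovery drops when CcmK3 is present. Your two tags are also at the same end, which can turn an intense partner band into a weak one. The faint signal therefore cannot support your conclusion yet.

1. Move His to the N-terminus of CcmK4, remove its C-terminal tag and leave FLAG on the C-terminus of CcmK3. This is the most important change. Keep CcmK4 as bait, since exchanging the tags at those termini recovers less protein.
2. Build a positive control that co-expresses His-tagged and FLAG-tagged CcmK4. It shows how much signal efficient mixing gives.
3. Give each gene its own T7 promoter and terminator. Grow the new strain, the control and your original strain at 37°C, and induce with 0.2 mM IPTG for three to four hours.
4. Purify from equal amounts of cells under identical conditions. Do not give up on CcmK3 if it is insoluble alone, because CcmK4 can rescue it.
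5. Inspect the stained gel for intact, abundant bait before reading the blot. An aggregating partner can reduce bait recovery, and an empty eluate cannot show incompatibility.
6. Probe all eluates for FLAG on one membrane. Expect a clear CcmK3 band that is weaker than the control, with mostly CcmK4 on the gel. The similar monomers may not resolve.
7. To establish that they share a hexamer, isolate the mixed species by native mass spectrometry and dissociate it into monomers.

This advice rests on qualitative E. coli blots, and the size and cause of the same-end penalty are unknown, so your original strain is a useful comparison. For other paralogs or species, co-express all four tag-position combinations against a bait-with-bait control before choosing one. None of this demonstrates incorporation into native shells.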